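Two tests with one weakness can agree and both be wrong. In fruit flies, silencing a gene and cutting it in body cells can each leave adults immobile, although flies born without it are fine. Possibly these are separate artifacts, and both methods rely on a symptom that almost anything can produce.

Likewise, antibodies from different suppliers can pick out the same wrong band on a protein blot. They probably recognise overlapping regions and stick to the same bystander, so buying another adds little assurance.

Now consider a job in diagnostics.

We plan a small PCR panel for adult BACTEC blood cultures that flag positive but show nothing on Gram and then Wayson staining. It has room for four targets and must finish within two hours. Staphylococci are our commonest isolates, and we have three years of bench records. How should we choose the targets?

Notice that these samples have passed two similar screens, so whatever defeats both will be concentrated among them. Like the two antibodies, the stains share a requirement, here visible cells in a tiny drop. A panel based on everyday isolates would spend its places on organisms we already see.

The leftovers have their own mix. Limited evidence puts yeasts, mostly Candida albicans, at about half of what grows, possibly because sparse or clumped cells miss the drop. Reserve a place for it. Then count each group's isolates seen on Gram, seen only on Wayson and missed by both, and rank your targets by that last count.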